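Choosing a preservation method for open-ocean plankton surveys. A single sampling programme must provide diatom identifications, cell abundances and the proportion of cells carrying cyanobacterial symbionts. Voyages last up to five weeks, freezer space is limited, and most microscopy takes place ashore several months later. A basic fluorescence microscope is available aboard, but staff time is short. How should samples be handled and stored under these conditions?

Split each sample into a liquid portion for diatom identification and abundance, and a frozen slide for symbionts. No single preservative does both well, because Lugol's masks fluorescence and the pigments fade in liquid formalin storage.

Preserve 250 to 500 mL in amber glass with about 1% acidic Lugol's, which protects silica better than alkaline fixatives. Store it cool and dark, top up whenever the tea colour fades, and count by Utermöhl settling ashore. A fixed 20 µm net haul provides spare material for cleaning frustules.

For symbionts, gently filter 2 to 4 L onto a 25 mm, 5 µm polycarbonate membrane, fixing the last few millilitres in 1% formaldehyde for 15 minutes. Mount in low-fluorescence immersion oil and freeze dark at −20 °C, or −80 °C if available. A hundred slides occupy one small box, which must stay frozen in transit. Read these first, scoring about 100 cells per host genus where possible, and use them for abundances of hosts too rare to settle.

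Use the ship's microscope for photographing and scoring a few slides each week, then recount those ashore to measure storage loss. If freezing cannot be guaranteed, refrigerate the slides and score symbionts aboard within a few days, at fewer stations if necessary.

Where Hemiaulus hauckii is abundant but looks empty, score it live aboard, as preserved material may not serve. In North Pacific summer blooms, and possibly elsewhere, its symbiont Richelia can fluoresce red like chloroplasts and be invisible on filters. Gently crush unfixed net cells on glass and record the proportion holding a red or orange trichome with a terminal heterocyst.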